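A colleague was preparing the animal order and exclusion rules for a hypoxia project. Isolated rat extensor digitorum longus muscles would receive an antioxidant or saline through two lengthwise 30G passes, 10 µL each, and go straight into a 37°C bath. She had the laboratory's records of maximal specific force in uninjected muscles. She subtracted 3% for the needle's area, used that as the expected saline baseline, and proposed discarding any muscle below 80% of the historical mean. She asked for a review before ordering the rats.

The order should wait, because this rule could discard most of the properly injected muscles. Expect two lengthwise 30G passes to remove about 30% of maximal force, even with nothing in the syringe. Needle area is a poor guide, possibly because the fibers are short and oblique, so that one track crosses and disables many of them. That explanation is untested.

Revise the plan in this order.

1. Set the provisional saline baseline to 0.7 times the historical uninjected mean. Other tolerated solutions may leave slightly less force.

2. Pilot untreated, needle-only and saline muscles with equal handling times. Needle-only against untreated measures the puncture cost, and saline against needle-only measures the fluid cost.

3. Fix the number, length and direction of the passes. If the remaining force is too small for the assay, try fewer or shorter passes first, since 20 µL of saline should add no detectable loss.

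4. Test at 100–200 Hz. Twitches and 60 Hz contractions can miss the injury.

5. Confirm that untreated muscles reach the historical force and that the two punctured groups agree. If saline muscles are much weaker than needle-only muscles, investigate the solution and its volume.

6. Replace 0.7 with the measured ratio. Base the exclusion limit on the injected controls, and calculate animal numbers from the pilot's variability in the planned endpoint.

7. In the main experiment, divide each muscle's force after hypoxia by its own baseline taken after injection, and compare antioxidant with saline. Report N/cm² too, because a better retained fraction can still leave a muscle weaker than an uninjected one.

The pilot matters because the 30% figure rests on limited evidence from one laboratory. It may not hold for bigger muscles, different needles or paths, larger volumes, or animals allowed to recover after injection.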